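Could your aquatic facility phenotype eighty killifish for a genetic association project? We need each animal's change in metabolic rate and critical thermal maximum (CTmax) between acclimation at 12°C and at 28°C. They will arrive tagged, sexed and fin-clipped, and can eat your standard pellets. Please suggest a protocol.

Because each animal is measured twice, its first treatment becomes part of its history, which a recovery period may not erase. Unpurified stem-cell-derived heart cultures show this pattern: replated late, they conduct unevenly even after resting, for unknown reasons, and can look diseased.

Here, treatment order could similarly masquerade as phenotype. Starting warm would shrink a fish's CTmax change and enlarge its metabolic change, obscuring your associations.

Warm acclimation and testing leave killifish with about 1°C higher CTmax and lower metabolism after four weeks at 12°C. Cold has no detectable aftereffect at 28°C, so mixing orders won't cancel the problem. We propose four weeks cold and then four warm for all eighty, with respirometry before CTmax and additional constant-temperature controls. Should any batch have to start warm, we would lengthen its cold phase and estimate order effects at each temperature.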